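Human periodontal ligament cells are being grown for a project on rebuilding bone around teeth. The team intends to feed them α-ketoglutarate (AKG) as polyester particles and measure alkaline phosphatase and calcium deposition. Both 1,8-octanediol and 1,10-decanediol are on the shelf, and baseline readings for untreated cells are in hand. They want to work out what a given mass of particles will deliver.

Start from the repeat unit, which yields one AKG and one diol. Complete hydrolysis therefore gives the same concentration of each:

Concentration in mM = particle dose in µg/mL ÷ repeat-unit mass.

That mass is 256 with octanediol and 284 with decanediol. Thus 85 µg/mL of decanediol polymer supplies at most 0.3 mM diol, seemingly safe when free decanediol begins hindering proliferation around 1 mM.

However, this calculation averages over the medium. Pre-osteoblasts engulf these particles, which may concentrate exposure inside them. The measured response combines AKG's benefit with any harm from its partner, so it can be negative. Indeed, decanediol particles lower differentiation and intensify macrophage inflammation, whereas octanediol particles raise differentiation and leave cytokines largely unchanged.

It follows that tolerability, rather than slow hydrolysis, should select the diol. Polymerize octanediol and AKG 1:1 at 120 °C under vacuum for 36 hours, and favor small particles. The mechanism is unproven and ligament cells may differ, so test free diol and finished particles in them. Both differentiation readouts must surpass untreated, diol-only and size-matched PLGA controls.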